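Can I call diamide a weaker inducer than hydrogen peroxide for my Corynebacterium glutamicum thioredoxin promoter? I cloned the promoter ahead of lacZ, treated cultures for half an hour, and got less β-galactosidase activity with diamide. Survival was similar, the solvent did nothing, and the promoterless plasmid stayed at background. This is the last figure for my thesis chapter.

You cannot say that yet. Oxidants can reduce β-galactosidase activity directly, by different amounts, and none of those controls checks the enzyme's condition. Compare the two by quantitative RT-PCR of the native transcript and lacZ. To find out whether your activities are usable, expose extract from untreated cells to each dose for half an hour without reductant, and compare it with solvent-treated extract. Also treat an unregulated fusion, looking for activity that drops relative to its mRNA. Trust the enzyme only at doses showing no loss in either test.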